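Slightly more Smad6 mRNA can change a sea urchin embryo's whole surface. I've been reading how a low dose inhibits only the BMP signal, letting ciliary band tissue spread over one side. A higher dose also suppresses Nodal signalling, probably through related machinery, and the tissue spreads everywhere.

What I take from this is that an inhibitor can do more than loss of its target would, because chemically similar processes feed the same outcome. Now for this week's job.

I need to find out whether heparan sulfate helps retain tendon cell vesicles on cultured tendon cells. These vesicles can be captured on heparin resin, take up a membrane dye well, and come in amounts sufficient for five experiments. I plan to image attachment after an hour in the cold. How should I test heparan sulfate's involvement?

My instinct is to compete with soluble heparin, but that could be my high-dose Smad6. It binds more partners than heparan sulfate does, so any other contacts it interrupts would be my Nodal. I might report a retention role that doesn't exist. Smad6 can be titrated to selectivity, but I know of no such window for heparin, so I need to remove the target itself.

I must also allow for an increase. Heparan sulfate can stand in the way of vesicles that heparin blocks, and in fibroblasts, clearing either surface can boost binding 2- to 2.5-fold. Labs disagree, and tendon cells may differ, so I'll check. I'll digest cells and vesicles separately with heparinases I and III, alongside mocks, and verify removal. After repurifying the vesicles and matching counts, I'll set gain on a digested pilot, with linear detection to five times control.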